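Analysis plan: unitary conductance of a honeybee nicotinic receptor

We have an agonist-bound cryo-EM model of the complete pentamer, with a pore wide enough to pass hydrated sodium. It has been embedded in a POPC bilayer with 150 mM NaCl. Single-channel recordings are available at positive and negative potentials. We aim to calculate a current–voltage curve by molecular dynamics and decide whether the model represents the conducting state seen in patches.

The customary choice would be to fix the backbone at the cryo-EM coordinates. However, the extracellular domain may be too compact, pinching the side entrances between subunits. Freezing it can cut inward current severalfold despite an open pore. We will therefore relax the receptor before restraining it.

1. We will hold the backbone at 5 kcal/mol/Å² for 5 ns, release it over 20 ns, and equilibrate for 25 ns.
2. Four 1 µs replicates will follow without voltage or backbone restraints, because relaxation can take hundreds of nanoseconds. Distance restraints of 0.25 kcal/mol/Å² will retain the agonist.
3. Once domain RMSDs, hydration, and pore and entrance radii plateau, we will choose at least two hydrated, open snapshots with typical side entrances, before calculating currents.
4. Each snapshot, and the cryo-EM control, will be restrained to its own backbone coordinates at 5 kcal/mol/Å² for three 150 ns runs each at 0, ±100 and ±250 mV.
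5. We will calculate current as net charge over time and compare both slopes, inward and outward, and their ratio with the recordings.

Support for this procedure is limited, and outward conductance may overshoot.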